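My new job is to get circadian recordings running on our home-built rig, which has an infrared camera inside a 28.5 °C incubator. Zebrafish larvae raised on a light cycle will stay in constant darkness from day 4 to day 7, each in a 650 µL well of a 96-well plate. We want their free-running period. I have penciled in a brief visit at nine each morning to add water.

Those visits need to go. Evaporation followed by refilling would impose a daily salt cycle and a disturbance on the very rhythm I am measuring.

I'll close the brim-full wells with optical PCR film, pressed onto dry rims, and leave them untouched. My instinct says the fish need open air, yet larvae this age cope with sealing. Bubbles could fool my camera, so I'll discard data from those wells and start with spare fish.

The reported improvement in behavior is unmeasured, so a pilot must show that tracking and activity hold up on this rig.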